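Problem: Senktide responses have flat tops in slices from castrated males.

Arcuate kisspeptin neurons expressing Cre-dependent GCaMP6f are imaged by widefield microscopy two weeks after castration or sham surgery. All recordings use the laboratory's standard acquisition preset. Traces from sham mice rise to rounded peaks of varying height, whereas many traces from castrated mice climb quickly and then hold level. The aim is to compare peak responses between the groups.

Likely cause: The camera is saturating. A shared preset seems fair when a constitutive promoter drives the indicator, but castration can make these cells severalfold brighter at rest without an evident increase in indicator protein or event frequency. A stronger senktide response then starts from a level already close to the camera's ceiling.

Confirmation: Inspect raw pixels during the plateau. Values stuck at the maximum indicate clipping. Normalization cannot recover those peaks, so you will need new recordings.

Remedy: The first step matters most.

1. Test your strongest stimulus in both castrated and sham tissue before choosing settings. Simply dimming everything may lose sham signals in noise.
2. If resting brightness is an outcome, begin every slice with an image at one shared, nonsaturating setting. Compare background-subtracted, event-free values, nesting cells within slices and mice.
3. If no setting records events well in both groups, leave exposure and gain fixed and vary illumination to match baseline histograms. Initially, keep the 90th percentile of pixel intensity under about 30% of full scale. Sham slices may need almost full power.
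4. Write down each setting and measure the light delivered. Matching conceals the brightness difference, which you can estimate from (fluorescence − camera offset)/(power × exposure).
5. Calculate ΔF/F0 = (F − F0)/F0, with F0 as resting fluorescence, and set event thresholds relative to each cell's noise. Treat amplitudes cautiously, since a larger F0 makes an equal absolute rise look smaller.
6. Verify that peaks no longer saturate and that adjusted baselines and bleaching are similar between groups.

Limits: Altered calcium homeostasis is a plausible but unproven explanation. Claiming higher resting calcium requires calibrated ratiometric or lifetime measurements, and blaming expression requires a protein measurement. The evidence is narrow and covers only the first few weeks after surgery, so check the size of the effect in your own line.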